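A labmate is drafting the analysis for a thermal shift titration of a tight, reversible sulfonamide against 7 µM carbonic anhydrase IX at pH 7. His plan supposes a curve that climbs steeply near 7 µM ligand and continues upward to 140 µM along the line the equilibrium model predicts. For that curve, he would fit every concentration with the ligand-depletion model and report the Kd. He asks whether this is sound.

It is sound. A tight sulfonamide with this enzyme deserves a second look, because some picomolar ones give no further increase in Tm after one equivalent. Fitting such a curve in full makes binding appear weaker than it is, which is why those fits are anchored at 1:1 and checked at another pH.

The curve he describes goes on rising as predicted out to 20 equivalents, so there is no missing stabilization to misread. The steep section is ordinary ligand depletion. Below 7 µM, the protein captures almost all the added compound. Around that concentration the sites fill, free ligand increases sharply, and Tm jumps. His model already accounts for this, and removing the upper points would only waste good information.

The usual care is enough. He should keep solvent equal across wells, measure the ligand-free Tm in the same buffer, and enter an accurate protein concentration, since that sets where the jump falls. I recommend that he fit the whole curve and report the Kd as planned.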